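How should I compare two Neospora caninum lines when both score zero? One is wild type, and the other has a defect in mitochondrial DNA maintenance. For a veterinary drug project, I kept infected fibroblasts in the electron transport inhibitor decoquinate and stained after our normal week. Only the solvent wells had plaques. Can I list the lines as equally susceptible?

Plaque counts reflect growth speed as well as survival, so your zeros could conceal slow survivors. Repeat with drug added after invasion and left on, and incubate longer. Check spare wells for clusters of healthy vacuoles, then fix both treated lines together once those become countable plaques. Fix separate solvent plates before their plaques merge, and calculate 100 × treated count / solvent count per line. Day 12 is a starting guess borrowed from a single Toxoplasma lineage, so your spare wells must establish whether and when Neospora plaques emerge.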